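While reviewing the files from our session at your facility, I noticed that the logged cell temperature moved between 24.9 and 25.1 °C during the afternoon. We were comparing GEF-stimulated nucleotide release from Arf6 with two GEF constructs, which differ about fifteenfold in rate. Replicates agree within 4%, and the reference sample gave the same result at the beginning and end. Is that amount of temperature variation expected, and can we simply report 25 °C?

Yes, a variation of ±0.1 °C is normal for a thermostatted cell, and you can report 25 °C.

Assuming a typical two- to threefold rate increase per 10 °C, the full 0.2 °C range would change a rate by only about 1 to 2%. That is within your 4% replicate agreement and negligible beside a fifteenfold difference between constructs. The matching reference measurements also show that there was no meaningful drift over the session, so nothing needs correcting or repeating.

For the methods, "Nucleotide release was measured at 25 °C" is sufficient. If the journal asks for a tolerance, add that the logged cell temperature stayed within 0.1 °C of that value.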